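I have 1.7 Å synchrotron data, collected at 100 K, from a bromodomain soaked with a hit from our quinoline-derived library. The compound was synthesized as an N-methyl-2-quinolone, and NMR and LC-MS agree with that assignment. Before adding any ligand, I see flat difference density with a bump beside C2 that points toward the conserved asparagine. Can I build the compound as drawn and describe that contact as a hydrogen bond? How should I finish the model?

Generate restraints from the compound as synthesized and fit it into that density. Connectivity needs a separate investigation when the starting material is a quinoline N-oxide, whose oxygen can shift from nitrogen to carbon, apparently during X-ray exposure. Your compound was made as a 2-quinolone. It has no N–O bond to rearrange, and oxygen density beside C2 is exactly what you should see.

Check that the dictionary keeps the ring system planar and sets the lactam C=O near 1.24 Å. Use the fused outline, the methyl group and any other substituents to choose the orientation. Refine the complex, add ordered waters, and inspect the site for residual peaks and clashes. Compare the ligand's B-factors with those of neighboring residues, and refine a single occupancy for the ligand if binding appears incomplete.

Then measure the distance from the carbonyl oxygen to the asparagine's side-chain nitrogen. Roughly 2.7–3.2 Å, with sensible angles, supports a hydrogen bond in which the ligand is the acceptor. Run the normal validation and deposit the compound as drawn.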